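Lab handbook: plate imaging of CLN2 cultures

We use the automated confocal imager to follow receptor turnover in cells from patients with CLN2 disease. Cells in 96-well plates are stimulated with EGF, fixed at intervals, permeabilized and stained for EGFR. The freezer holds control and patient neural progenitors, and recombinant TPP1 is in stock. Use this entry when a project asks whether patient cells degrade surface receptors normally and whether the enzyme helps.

1. Plate differentiated control, patient and enzyme-treated patient neurons alongside progenitors, because a defect may appear only after differentiation.
2. Add wells for the coxsackievirus and adenovirus receptor (CAR), which enters through lipid rafts. Storage disease neurons can clear EGFR yet retain CAR until given enzyme, so EGFR alone can miss both defect and rescue.
3. Bind EGF or CAR's ligand, recombinant canine adenovirus type 2 fiber knob, at 200 ng/mL for 15 minutes at 4°C. Switch to ligand-free medium at 37°C to synchronize uptake.
4. Fix EGFR wells at 0, 0.5, 4 and 24 hours, and CAR wells at 0, 0.5 and 2 hours. These are progenitor settings, so adjust until control neurons show clear loss.
5. Calculate 100 × background-subtracted signal per cell ÷ its baseline value. Measure whole cells, including neurites, so that relocation does not resemble loss.
6. Co-stain for LAMP1, because persistence may reflect failed lysosomal delivery.
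7. Report each receptor separately, calling the defect cargo-selective if only one persists. The precedent is thin and comes from another storage disease, so let your plates decide.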